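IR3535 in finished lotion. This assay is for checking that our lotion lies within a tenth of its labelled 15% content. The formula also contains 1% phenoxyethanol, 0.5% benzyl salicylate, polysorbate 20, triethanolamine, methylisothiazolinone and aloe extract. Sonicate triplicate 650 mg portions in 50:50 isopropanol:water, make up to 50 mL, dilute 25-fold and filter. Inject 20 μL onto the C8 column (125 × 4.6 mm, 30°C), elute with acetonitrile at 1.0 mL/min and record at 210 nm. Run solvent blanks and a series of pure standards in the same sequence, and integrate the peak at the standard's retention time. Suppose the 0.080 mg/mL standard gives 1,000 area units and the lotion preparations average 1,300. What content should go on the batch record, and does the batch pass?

Your dilution should give 0.078 mg/mL at label strength, or 975 area units. A reading of 1,300 corresponds to 0.104 mg/mL, or 20.0% in the lotion, against limits of 13.5 to 16.5%.

That assumes the peak contains only IR3535. In neat acetonitrile, a C8 column will barely retain it, phenoxyethanol or benzyl salicylate, so all three should emerge together near the solvent front, at roughly 1.3 to 1.6 minutes. Solvent blanks and pure standards would still look perfect because neither contains the excipients.

The two aromatics total only a tenth of the IR3535 mass, but they absorb strongly at 210 nm, where IR3535 relies mainly on its weaker amide absorption. They would need only about three times its response per milligram to supply the extra 325 units, which is quite plausible.

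Don't record 20.0% as the content, and don't pass or reject the batch yet. The result is probably inflated by co-elution, so hold the batch and document an investigation. Inject a placebo lotion, then develop a separation starting around 50:50 acetonitrile:water, with a stronger wash to clear benzyl salicylate. Confirm resolution from phenoxyethanol and recovery from spiked placebo, then reassay. The batch may well be on target, but only that measurement can show it.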